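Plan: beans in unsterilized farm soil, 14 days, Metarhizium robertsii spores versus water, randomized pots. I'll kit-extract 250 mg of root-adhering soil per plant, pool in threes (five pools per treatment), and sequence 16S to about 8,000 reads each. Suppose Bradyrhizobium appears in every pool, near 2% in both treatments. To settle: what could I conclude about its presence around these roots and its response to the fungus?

I picture a Bradyrhizobium cell in a soil crumb beside a bean root. For fourteen days it lives on exudates and soil carbon, perhaps meeting fungal hyphae, perhaps not. At harvest it is shaken loose, waits in a tube and is then broken open. It may change its gene expression within minutes, but it takes many hours to divide, so a short, cool wait or prompt freezing leaves its DNA count much as it was in the pot.

Once lysed, its DNA mixes with whatever the reagents carry, and that gives me pause, because Bradyrhizobium is a familiar kit contaminant. Could that explain a steady 2% in both treatments? My cell arrives with roughly a hundred million to a billion others in 250 mg of soil, so 2% means millions of genomes. Reagents typically contribute something like tens to thousands of copies. The extraction would have to fail almost completely for these to compete, which a normal DNA yield would exclude. The genus is also common in farm soil at about this level, so I can set contamination aside.

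I also wonder whether my cell was active. A dormant or recently dead neighbor gives the same sequence, and leftover DNA could soften a decline. That is unlikely to account for the whole population, but it does mean I am measuring representation in the community's DNA. At about 160 reads per pool, counting noise is roughly 8% of the value, so a halving or doubling should show if the pools agree reasonably well.

I would conclude that Bradyrhizobium is really present in the soil around these roots, and that Metarhizium application produced no evident change in its relative abundance at day 14. The confidence interval from the five pools per treatment would show how small a shift could have been missed. I would not extend that to absolute numbers, nodulation, nitrogen fixation or enrichment over bulk soil.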